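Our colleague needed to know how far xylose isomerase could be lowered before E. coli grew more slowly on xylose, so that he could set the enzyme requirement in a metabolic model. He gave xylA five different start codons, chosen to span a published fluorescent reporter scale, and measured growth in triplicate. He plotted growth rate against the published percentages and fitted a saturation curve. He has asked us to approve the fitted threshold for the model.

The threshold cannot be approved yet, because the horizontal axis describes a different protein. On xylA, each codon may deliver several times more or less than its reporter percentage, even behind identical upstream DNA. The points may be out of order, including those for the common starts, and a supposedly silent codon may make plenty of enzyme. No single correction factor repairs that.

Keep the growth data, but measure isomerase protein in all five strains and the parent. Pilot each over a wide dilution series, since its range is unknown, and use a deletion strain as the zero. Check the first few codons too, as another in-frame start could sustain expression regardless of the substitution.

If the measured levels do not bracket the point where growth falls, put N at all three start positions of xylA. Recover about 100 colonies on glucose, screen them on xylose, and keep clones with full, slightly reduced and poor growth. Sequence and rebuild these, then measure their protein and growth.

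Refit against measured isomerase abundance, and give the model that threshold.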